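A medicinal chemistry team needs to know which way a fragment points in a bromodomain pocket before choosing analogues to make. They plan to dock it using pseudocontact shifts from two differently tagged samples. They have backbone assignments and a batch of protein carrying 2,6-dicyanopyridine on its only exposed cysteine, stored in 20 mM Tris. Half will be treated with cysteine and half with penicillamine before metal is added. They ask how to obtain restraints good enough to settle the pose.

**Question 1. Which preparation choice most affects whether there will be restraints to dock with?**

The condensation conditions matter most. The two aminothiols can give different tensors, but each intended metal site requires reaction at both nitriles. Adding millimolar aminothiol to the stored protein, as related cyanopyridine chemistry would suggest, will not deliver that. Expect 10 mM cysteine to achieve essentially nothing overnight without salt, and just one addition with it. Docking cannot make up for an unfinished site. The team needs **300 mM NaCl together with 0.5 M aminothiol**.

**Question 2. How should the two samples be made and verified?**

Any further conjugate is made by reducing the protein, removing reductant, and incubating it at 50 µM with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C. Transfer all conjugate into 50 mM Tris-HCl, pH 7.5, plus 300 mM NaCl. Bring each half to final concentrations of 50 µM protein, 0.5 M aminothiol, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5. Hold at 25 °C for half an hour.

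Look for two mass increments of 104 Da with cysteine, or two of 132 Da with penicillamine. If one is missing, examine the salt and aminothiol levels before anything else. The salt effect is only qualitatively known, so any gentler recipe needs its own time courses across both concentrations.

**Question 3. How do verified samples lead to a pose?**

Exchange them into low-salt NMR buffer and quantify at 280 nm, adding 6850 M⁻¹ cm⁻¹ for the cysteine-derived tag or 5400 for the penicillamine-derived one. Load about 0.6 lanthanoid ions per tag, since overshooting considerably risks broadening and precipitation. Measure shifts against diamagnetic references, fit each tensor to the protein's shifts, and seek a pose that satisfies both sets of bound-fragment shifts.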